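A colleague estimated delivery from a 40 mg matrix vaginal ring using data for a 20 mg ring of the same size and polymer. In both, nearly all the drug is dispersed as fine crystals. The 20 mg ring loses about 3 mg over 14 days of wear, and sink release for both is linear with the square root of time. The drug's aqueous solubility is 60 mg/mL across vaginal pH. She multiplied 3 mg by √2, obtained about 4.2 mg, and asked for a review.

Curves like these arise when crystals near the surface dissolve first, leaving a growing depleted layer through which the remaining drug must diffuse. While that diffusion controls delivery, cumulative release is roughly proportional to the square root of loading multiplied by the square root of time.

The relationship can fail during wear when a poorly soluble drug saturates the small volume of vaginal fluid. Removal of dissolved drug then limits delivery, and higher loadings add little.

Here, however, the solubility is 60 mg/mL. Even 0.5 mL of fluid could dissolve 30 mg, about seven times the predicted release for the entire fortnight, without any absorption at all. The fluid will stay far from saturation, so there is no reason to calibrate separate slowing factors for the two loadings. Neither ring approaches depletion either, since each retains well over three quarters of its drug.

Her calculation is appropriate: 3 × √(40/20) ≈ 4.2 mg over 14 days. She should proceed with that estimate and continue routine sink testing of batches.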